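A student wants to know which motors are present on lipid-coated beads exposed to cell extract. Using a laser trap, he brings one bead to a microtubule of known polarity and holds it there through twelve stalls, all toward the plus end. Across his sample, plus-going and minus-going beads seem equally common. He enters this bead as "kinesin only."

**What has he established?** Kinesin engages in this orientation. Most of the surface cannot reach the microtubule, so dynein remains possible, and his twelve stalls count as one trial.

**What should he do next?** He should lift the bead, let it tumble briefly with the laser off, retrap it, and retest on that microtubule. Clear minus-end stalls would change the entry to "both."

**When is his original entry reasonable?** It needs six independent, active placements, all plus-ward. At even odds, a bead with both motors keeps one direction with probability 2 × 0.5⁶, about 3%.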